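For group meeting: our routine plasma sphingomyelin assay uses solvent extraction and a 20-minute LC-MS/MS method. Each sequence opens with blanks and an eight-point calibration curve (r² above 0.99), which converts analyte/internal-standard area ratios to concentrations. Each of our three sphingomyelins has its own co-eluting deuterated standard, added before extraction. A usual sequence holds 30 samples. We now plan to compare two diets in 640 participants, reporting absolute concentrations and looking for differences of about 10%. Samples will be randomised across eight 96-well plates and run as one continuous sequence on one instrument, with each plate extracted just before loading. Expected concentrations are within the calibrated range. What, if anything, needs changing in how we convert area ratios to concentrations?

The assay's chemistry is well suited to the task. Co-eluting deuterated standards added before extraction should correct for recovery, ion suppression and overall changes in sensitivity, including matrix differences caused by diet. The expected concentrations also require no extrapolation.

The larger change is in duration. Thirty samples take ten hours, so the opening curve normally describes an instrument calibrated that same day. Running 640 takes about 213 hours, or nearly nine days before any blanks or standards are added. The opening curve would then be applied to eight plates extracted on different days, and its r² says nothing about whether its slope lasts that long.

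The internal standards cover only part of this risk, because they cancel changes that affect analyte and standard equally. If the spiking solution concentrates through evaporation, is remade or is dispensed slightly differently, every ratio on that plate shifts. Changes in background or relative response as the instrument fouls need not cancel either. Extracting each plate just before loading limits extract ageing, but does not tie that plate to the first day's calibration. Such drift may prove small, but the plan has no means of measuring it.

Randomisation should keep drift from systematically favouring one diet, although the added scatter would cost some precision. It cannot make absolute concentrations correct. A 10% shift in response would misstate the affected samples by as much as the difference being sought, while the opening curve still looked excellent.

The single opening calibration should therefore be replaced. Eighty participants per plate leaves sixteen wells, enough for the necessary additions at a cost of under two extra days. Treat each plate as its own analytical batch, converting its ratios with a fresh eight-point curve and blanks prepared alongside it using the same internal-standard solution. Since a full plate still takes 32 hours, also extract about six aliquots of one pooled plasma per plate and inject them from start to finish, with preset limits for rerunning a batch that drifts or disagrees with the others.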